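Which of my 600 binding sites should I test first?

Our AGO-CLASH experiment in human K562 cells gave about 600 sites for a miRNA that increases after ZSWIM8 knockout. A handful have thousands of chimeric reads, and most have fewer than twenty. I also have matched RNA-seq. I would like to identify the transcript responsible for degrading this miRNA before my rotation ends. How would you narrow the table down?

Keep those low-count rows, because your trigger could be among them. A chimera tells you that the miRNA bound a site, but most bound sites are ordinary targets. Neither chimera totals nor RNA-seq expression reliably picks out a site that causes decay. Extensive pairing to the miRNA's 3′ end is a better clue.

Predict duplexes from peaks lengthened by roughly 10 nucleotides upstream, and ask four questions.

1. Is there a perfect seed match in a UTR or noncoding RNA?
2. Is every mismatch run after the seed seven nucleotides or shorter?
3. Do at least six consecutive bases pair within the miRNA's last 13?
4. Is vertebrate phyloP positive over both paired segments?

For rows that pass all four, compute the minimum free energy using just the miRNA's 3′ region, and put the lowest first. Try about three by CRISPRi. A hit needs two guides that increase the miRNA without its passenger, followed by confirmation through endogenous site deletion.

Reports on this approach are mixed, so run it on a miRNA with an established trigger as a control.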